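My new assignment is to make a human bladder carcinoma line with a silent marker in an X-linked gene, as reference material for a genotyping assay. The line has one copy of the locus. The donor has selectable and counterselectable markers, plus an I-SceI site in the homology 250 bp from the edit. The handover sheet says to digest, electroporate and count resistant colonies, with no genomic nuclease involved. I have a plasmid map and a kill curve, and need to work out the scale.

The digest is the first thing I should question. In electroporated fibrosarcoma cells, opening the donor beforehand can cost about two thirds of the colonies and make targeted clones very scarce, compared with cutting it inside the cell. Degradation is a possible but unproven reason. The evidence does not extend to my line, so I need a pilot before committing.

1. I will shift the site to about 1 kb from the edit, leaving homology on each side. At 250 bp, I would probably lose the edit from most targeted clones. The best spacing is uncertain, so I will track retention by sequencing.

2. My main condition will be 10 micrograms of circular donor plus about 13 micrograms of plasmid expressing nuclear-localized I-SceI, in 0.8 mL. A few micrograms of its mRNA is an alternative that avoids integrating the expression plasmid.

3. I will also run pre-cut donor and uncut donor without nuclease. Empty vector will equalize total DNA, so that a carrier effect cannot pass for a benefit of cleavage.

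4. I will select at several densities and plate about 500 cells per condition without drug to get plating efficiency. Integration frequency is resistant colonies / (cells plated × plating efficiency).

5. I will require PCR products across both junctions, loss of the unmodified locus product, and the correct sequence. One junction is insufficient, because a donor can copy flanking DNA and then land elsewhere.

6. I will calculate dishes as wanted clones / (integration frequency × viable cells per dish × targeted fraction × retention fraction). For now, I will allow triple the cells for pre-cut donor and expect at best a few targeted clones per thousand colonies from circular donor.

7. Targeting leaves a duplication, so I will counterselect for backbone loss and resequence before banking anything.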